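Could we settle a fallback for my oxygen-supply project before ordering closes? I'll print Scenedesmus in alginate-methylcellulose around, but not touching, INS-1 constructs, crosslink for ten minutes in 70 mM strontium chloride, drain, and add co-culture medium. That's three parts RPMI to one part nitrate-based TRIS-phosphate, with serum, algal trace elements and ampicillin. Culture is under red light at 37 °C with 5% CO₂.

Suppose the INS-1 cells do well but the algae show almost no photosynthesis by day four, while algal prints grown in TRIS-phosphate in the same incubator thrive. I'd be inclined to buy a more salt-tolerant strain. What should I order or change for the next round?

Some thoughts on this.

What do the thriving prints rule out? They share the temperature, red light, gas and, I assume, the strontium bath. Does that clear the crosslinking step? Only if its effect is independent of what comes next, and I was about to assume so. The controls pass from strontium into TRIS-phosphate. The co-cultures pass from strontium into mostly RPMI. Buying a salt-tolerant strain presumes that these algae cannot live in the blend, yet you would only have tested them in it fresh from the bath.

Could so brief a transition matter days later? Nothing in the recipe settles that. It took experiments to find, on evidence that is still thin, that direct transfer can kill printed Scenedesmus over several days, and that a short stay in algal medium beforehand preserves photosynthesis in the very same blend. Why it works is unresolved.

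How should you do it? After the ten minutes in strontium chloride, drain and at once cover the entire construct with nitrate-based TRIS-phosphate. Leave it for a full five minutes, then exchange it for co-culture medium. A rinse of half a minute does little, and saline is an untested substitute. Will phosphate precipitation spoil the gel? This medium has less phosphate than RPMI, and soaked constructs hold together.

Keep your strain and recipe, and just stock enough TRIS-phosphate for the soak. Next round, run soaked and unsoaked constructs together for a week, checking algal photosynthesis and INS-1 survival.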